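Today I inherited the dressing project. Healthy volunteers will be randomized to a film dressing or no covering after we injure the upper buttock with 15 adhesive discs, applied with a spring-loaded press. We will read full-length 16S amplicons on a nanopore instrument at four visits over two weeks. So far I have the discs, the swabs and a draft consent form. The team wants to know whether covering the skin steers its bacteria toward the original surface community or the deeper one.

I need a trustworthy sample of the deeper community before anything else. My first thought is to swab beneath the fifteenth disc, but discs peel away the same layers as tape. Bacteria are concentrated near the outside, and at this site their DNA is undetectable after roughly 15 strips. Longer reads cannot recover missing template. I would probably get well-classified contaminants, and both arms would look falsely far from recovery. My reference therefore belongs at about 10 strips, while the injury stays at 15.

1. I will pilot our discs and press, measuring 16S load by qPCR after 0, 5, 10 and 15 discs. Experience elsewhere is mixed, so anyone repeating this should check their own materials. The deepest level consistently above blanks becomes my reference.
2. On day 0, I will outline three patches of about 2 cm² on one buttock. If the pilot agrees, they get 0, 5 and 10 discs.
3. I will immediately sample each with about 50 firm strokes of a moistened swab. Keeping them separate guards against one swab depleting or mixing the next layer.
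4. On the opposite side, I will make four 15-disc wounds without prior swabbing, then cover them as randomized. Days 1, 3, 7 and 14 each get a previously unsampled wound, plus an intact patch to track drift.
5. I will carry air-exposed swabs through the workflow and confirm that every baseline exceeds them. If low yields force pre-amplification, I will check that it preserves composition.
6. I will compute weighted UniFrac from each follow-up to that volunteer's surface and deep references, then compare both trajectories between arms.

In the write-up, I should avoid calling the deep community the true residents, since that remains a hypothesis. Two weeks may also be too short to see the surface composition return.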